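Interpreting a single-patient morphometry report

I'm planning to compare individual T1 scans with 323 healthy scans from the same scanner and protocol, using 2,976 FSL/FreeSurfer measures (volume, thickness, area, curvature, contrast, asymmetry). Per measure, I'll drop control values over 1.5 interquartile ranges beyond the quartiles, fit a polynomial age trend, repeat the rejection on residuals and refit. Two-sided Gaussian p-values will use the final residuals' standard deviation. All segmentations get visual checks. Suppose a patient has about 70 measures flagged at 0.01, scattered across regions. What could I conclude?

Let's begin with what a healthy person should score. With 2,976 tests at 0.01, we expect about 30 flags, so 70, or 2.4%, looks like a clear excess. But that assumes our nominal 1% really is 1%.

We trimmed the controls twice before estimating their spread, and the patient gets no such trimming. For Gaussian data, the fences sit near 2.7 standard deviations, and removing the tails shrinks the standard deviation by about 3%. Adding uncertainty in the fitted trend, we get roughly 1.3 to 1.4%, or about 40 flags. That alone doesn't reach 70. However, curvature, asymmetry and small regional volumes often have skewed or heavy-tailed distributions. There we discard real healthy variation and then fit a Gaussian to the narrow core. To reach 2.4%, we only need the equivalent of underestimating the spread by about 12%, which is quite plausible for these measures. Matching scanners and checking segmentations won't prevent it.

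We also need to know how much the count varies between people. Independent tests would give a standard deviation of roughly five or six flags, but these measures share anatomy, and one unusual fold can alter area, volume, curvature and asymmetry together. Healthy counts will therefore vary much more widely.

So we can't conclude that this brain is abnormal. Seventy scattered flags are quite compatible with a healthy person under this procedure, and that is the likelier reading without other evidence. To calibrate it, we leave out each control person in turn, rerun all the trimming and fitting, and score that person's untrimmed values. We then place 70 within that distribution of healthy counts. A count in its extreme tail would merit attention, as would individual findings that survive multiplicity correction with better-fitting distributions and make anatomical and clinical sense.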